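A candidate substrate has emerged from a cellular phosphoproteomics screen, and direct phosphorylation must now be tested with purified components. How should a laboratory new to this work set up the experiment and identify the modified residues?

Incubate purified substrate with active kinase and ATP, confirm phosphate incorporation, map the sites by LC-MS/MS, and verify them by mutation. Buying active kinase is the easiest start. Express the substrate in E. coli, full length if possible, because it will usually carry little existing phosphorylation.

A good first reaction is 30 µl containing 2 to 5 µM substrate, 10 to 50 nM kinase and 200 µM ATP in 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2 and 1 mM DTT, plus any required activators. Incubate at 30 °C and stop samples at 0, 5, 15 and 60 minutes with SDS sample buffer.

Include these controls:

- Omit kinase and ATP separately to reveal background phosphorylation.
- Run kinase alone to identify autophosphorylation.
- Use kinase-dead enzyme or a selective inhibitor to test for contaminating kinases.
- Include a known substrate so that a negative result is interpretable.

Phos-tag gels are a convenient first readout, although some proteins don't shift and EDTA interferes. Intact mass counts phosphates in 80 Da steps. Radiolabelled ATP is the most sensitive option if the laboratory is licensed for it.

For mapping, talk to the MS facility beforehand and submit about 2 to 5 µg each of treated and control substrate. Check that trypsin gives a peptide of roughly 7 to 25 residues around the cellular site, and otherwise use Glu-C or chymotrypsin. Analyse it unenriched first, adding TiO2 or Fe-IMAC enrichment if needed. Search with variable phosphorylation on serine, threonine and tyrosine, require a localisation probability above 0.75, and inspect the important spectra.

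Even bacterial substrate can give confident sites without kinase, especially after enrichment, and they appear intermittently, so one control can miss them. Not every preparation does this, so check yours with at least three reactions each of substrate plus ATP, with and without kinase. Process them identically, inject the controls first, and credit the kinase only with sites whose peak areas rise reproducibly above those controls.

Prioritise sites that rise early and match the screen, since excess kinase produces irrelevant ones. Mutate serine or threonine to alanine, or tyrosine to phenylalanine, and repeat the assay. If only the positive control works, the substrate may need a priming phosphorylation or binding partner, so try protein purified from mammalian cells before concluding that the effect is indirect.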